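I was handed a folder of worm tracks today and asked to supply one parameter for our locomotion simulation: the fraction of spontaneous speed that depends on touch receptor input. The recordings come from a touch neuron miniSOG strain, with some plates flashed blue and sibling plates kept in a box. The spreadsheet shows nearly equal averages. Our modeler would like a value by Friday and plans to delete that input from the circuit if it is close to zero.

I could calculate one minus flashed speed over boxed speed, but that treats boxed worms as intact. They express miniSOG too, and it can compromise crawling with no light at all. If that happened here, I would hand over a zero and we would delete a real input. The effect isn't consistent across labs, so I can't assume it or borrow a correction. I have to measure it.

What I need most is boxed carriers beside matched noncarriers, recorded on the same days as undisturbed hermaphrodites on food. I'll also request flashed groups of both genotypes, plus a mec-4 loss-of-function mutant to show that our rig picks up lethargy. I'll look at the dark genotype difference first, with an interval reflecting plate and day.

If the baselines agree and the mutant is slow, I'll take the carriers' speed loss after flashing, subtract the noncarriers' loss, and divide by baseline speed.

If boxed carriers already trail, these tracks cannot supply the parameter. Their deficit might come from the insertion, so I'd need another line or controlled ACR1 silencing. Meanwhile, the input stays in the model, labeled undetermined.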